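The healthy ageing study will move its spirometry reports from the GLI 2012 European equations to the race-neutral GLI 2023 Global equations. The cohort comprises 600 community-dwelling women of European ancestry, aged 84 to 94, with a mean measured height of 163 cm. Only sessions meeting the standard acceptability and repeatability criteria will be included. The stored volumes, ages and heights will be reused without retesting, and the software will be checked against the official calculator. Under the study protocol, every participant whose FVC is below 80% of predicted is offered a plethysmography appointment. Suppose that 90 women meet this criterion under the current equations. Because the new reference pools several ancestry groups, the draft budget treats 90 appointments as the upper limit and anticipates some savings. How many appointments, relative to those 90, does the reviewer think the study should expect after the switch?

No woman's measured FVC will change, so the count can move only through her predicted value. A lower prediction raises her percentage and may remove an appointment, while a higher prediction may add one. Retesting variation is absent, poor sessions are excluded, and checking against the official calculator makes a software error unlikely. Both references extend to age 95.

The budget assumes that pooling ancestry groups must lower the prediction for Europeans. Through most of adulthood it does, because several of the added groups have smaller average volumes at a given height. But does that hold between 84 and 94? The Global equations were refitted with their own height coefficients and age curves, so they are not the European values less a fixed discount. Reference data at these ages are sparse and come predominantly from people of European ancestry. The groups that pull the prediction down in middle age therefore have little direct influence here, and the result depends heavily on how each curve behaves at its poorly constrained end.

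A pooled curve that starts below the European one and becomes increasingly European with age will tend to decline more slowly. The gap can close, and separately fitted curves can cross. Height offers little reassurance either, since 163 cm is tall for women of this age. Pooling shorter populations that have smaller lungs for their height tends to steepen the fitted height relationship, raising predictions for taller people.

Small differences would matter. With 15% of the cohort below the threshold, and assuming a standard deviation of about eighteen percentage points, each 1% rise in predicted FVC adds roughly six women. A rise of only 2% would take the total past 100.

The reviewer therefore expects no savings and leans towards somewhat more than 90 appointments, provisionally about 100. The direction is uncertain, but 90 clearly cannot be treated as a ceiling. All 600 stored records should be run through the new equations before the budget is fixed, which will give the exact number.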